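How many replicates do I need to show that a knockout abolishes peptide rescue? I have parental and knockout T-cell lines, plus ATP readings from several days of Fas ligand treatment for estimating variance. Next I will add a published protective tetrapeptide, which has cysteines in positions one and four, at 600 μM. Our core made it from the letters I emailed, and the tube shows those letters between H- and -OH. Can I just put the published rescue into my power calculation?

You cannot use that effect size yet, because your tube may hold a different compound. H- and -OH mean free ends. Papers often print only the letters for a peptide that was acetylated and amidated, so look for Ac- and -NH2 in the methods. With terminal cysteines, a capped peptide can protect while its uncapped version badly damages cells. At 600 μM, expect yours to lower viability in both lines and give little rescue. No number of replicates will reveal the loss of a rescue that never occurred.

Here is how to get a usable estimate.

1. Have the core remake the peptide with both caps, plus a capped cysteine-to-serine control. That control tests thiol dependence, but its harmlessness cannot establish that the cysteine version is safe.

2. Treat the capped peptide with dithiothreitol, at least one per disulfide, for 30 minutes at 37°C. Confirm reduction with Ellman's reagent, correcting for the dithiothreitol signal, and equalize carryover across wells.

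3. Expose both lines to peptide alone at 10 to 600 μM under your assay conditions. Compute 100 × (treated − blank)/(untreated − blank) and keep doses scoring about 90% or higher in both.

4. Include the old batch in that titration. The toxicity warning rests on little evidence, and its threshold and mechanism are unknown. If you see damage, adding catalase tests whether peroxide is responsible. Do not count on repurification or fresh stock to fix it.

5. Pilot the capped peptide, adding it at the same time as Fas ligand. Check membrane integrity as well as ATP.

Once parental rescue is confirmed, calculate each day's parental rescue minus knockout rescue, where rescue is viability with peptide and ligand minus viability with ligand alone. Put the standard deviation of those differences, and the smallest difference you care about, into a paired power calculation.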